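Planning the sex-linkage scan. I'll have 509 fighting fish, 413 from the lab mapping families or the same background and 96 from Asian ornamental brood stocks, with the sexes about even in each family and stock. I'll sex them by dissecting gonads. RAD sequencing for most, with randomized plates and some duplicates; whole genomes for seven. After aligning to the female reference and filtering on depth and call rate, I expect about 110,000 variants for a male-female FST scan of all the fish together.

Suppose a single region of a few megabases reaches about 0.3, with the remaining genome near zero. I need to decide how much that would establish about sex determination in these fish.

The useful benchmark is a fully sex-linked variant, heterozygous in one sex and homozygous in the other. Its allele frequencies are 0.5 and 0, giving an FST of about 0.33 or 0.5, depending on the estimator. A regional value of 0.3 is therefore strong.

Pooling families and stocks could create a false peak if ancestry tracked sex. Here the sexes are about even within every group, so ancestry differences largely cancel. Reaching 0.3 would require a severe imbalance, which would also raise many other regions. Relatedness can broaden the peak through shared haplotypes, but is very unlikely to create it.

Unequal representation matters more for scope. About 81% of the fish share the lab background, so they could produce the peak even if some ornamental stocks determined sex differently.

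The result would establish a major sex-linked region, very probably containing the main sex determinant in the lab background. It would not identify the gene, demonstrate megabases of suppressed recombination, or exclude minor loci and environmental effects. The next steps are to check which sex is heterozygous, distinguishing XY from ZW, to count fish whose genotype and gonads disagree, and to test the peak markers separately in the 96 ornamental fish before generalizing to them.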